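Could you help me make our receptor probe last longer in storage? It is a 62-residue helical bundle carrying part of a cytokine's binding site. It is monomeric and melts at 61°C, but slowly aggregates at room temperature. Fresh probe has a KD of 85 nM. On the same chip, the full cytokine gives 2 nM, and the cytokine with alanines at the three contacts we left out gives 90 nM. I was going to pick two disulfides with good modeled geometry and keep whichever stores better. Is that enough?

Your probe already binds as well as the cytokine stripped of the same contacts, since 85 and 90 nM are effectively equal. The missing contacts therefore account for the gap to 2 nM, and your plan is sound.

Disulfide placement deserves a broader affinity screen when a graft binds much more weakly than that kind of matched control. Its helices may then be folded but misaligned, and even a bond at their far ends can tighten binding more than tenfold. You have no such shortfall to recover, so design for storage.

1. Take the two best interhelical pairs with Cβ separations of about 3.5–4.5 Å and χ3 near ±90°. Leave receptor contacts and residues that shape the motif alone.
2. Confirm that each bond forms, and exclude linked dimers by nonreducing gel and size exclusion.
3. Store both variants beside the parent at room temperature, and follow how much soluble monomer remains.
4. Run the usual binding check on all three, since any substitution can do harm.

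Keep the variant that lasts longest while retaining its affinity and off-rate.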